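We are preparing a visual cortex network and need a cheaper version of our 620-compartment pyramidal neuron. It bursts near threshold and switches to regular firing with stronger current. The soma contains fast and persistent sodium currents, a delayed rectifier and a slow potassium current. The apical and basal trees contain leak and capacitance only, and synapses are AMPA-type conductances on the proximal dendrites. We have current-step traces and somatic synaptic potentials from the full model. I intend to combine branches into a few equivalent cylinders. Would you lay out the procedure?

Your intended approach is appropriate. What I check before reducing a bursting cell is where the bursts originate. If they rely on a dendritic calcium spike interacting with the soma, combining branches can shorten the tree enough to lose them. One would then try a long, thin, excitable coupling section and tune its length against each firing mode. Your trees contain only leak and capacitance, so the bursts come from somatic currents, and you just need to preserve the passive load and filtering.

1. Leave the soma's size, channel densities and kinetics as they are, since they generate both firing patterns.
2. Divide the apical tree into three successive bands, and treat the basal branches as another group. Within each, count consecutive segments of an unbranched stretch as one branch.
3. Turn each group into a cylinder. With branch radii rᵢ and lengths lᵢ, its radius is √(Σrᵢ²) and its length is Σ(lᵢrᵢ)/Σrᵢ. Retain the original axial resistivity.
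4. Attach the apical chain and the basal cylinder straight to the soma, giving five compartments.
5. For each tree, calculate its original surface area divided by its reduced area. Multiply its specific capacitance and leak conductance density by this number.
6. Inject a small negative current into both versions. Compare input resistance and the charging curve, and refine the passive values until they agree. Take care here, because somatic bursting can be sensitive to load.
7. Repeat your depolarizing steps. Compare threshold, spikes per burst, the current at which regular firing takes over, and the firing rate beyond it.
8. Place the synapses on the proximal cylinders, and compare the size and rise time of their somatic potentials. Adjust placement or weights if necessary, because merging changes local input impedance.

When the step responses and synaptic potentials match to the precision your network question requires, the cell is ready to use.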